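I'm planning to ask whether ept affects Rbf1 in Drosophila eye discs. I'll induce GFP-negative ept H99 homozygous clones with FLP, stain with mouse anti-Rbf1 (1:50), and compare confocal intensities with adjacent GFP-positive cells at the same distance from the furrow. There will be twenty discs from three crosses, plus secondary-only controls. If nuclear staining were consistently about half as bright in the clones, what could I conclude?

Your clones differ from their neighbours at both ept and H99, so it is worth asking whether the deletion could produce the dimming. H99 removes reaper, hid and grim, suppressing apoptosis upstream of caspase activation. To explain your result, it would have to halve Rbf1 across living cells, most of which would not have been dying anyway. H99 clones develop fairly normally in the larval eye disc, and reduced caspase activity should, if anything, protect Rbf1 from cleavage. That makes it an unlikely explanation. H99-only clones would be a simple confirmation, but I would expect them to match their surroundings.

The reference cells also deserve a thought, because ept clones release Unpaired and can stimulate nearby proliferation. Could the neighbours be brighter, rather than the clones dimmer? They would need to double their Rbf1, which is a lot to ask of that effect. Matching distance from the furrow handles the main normal source of variation, and GFP-positive cells farther from the clones in your existing images would reveal any bright halo.

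Finally, ept tissue is disorganised, so its nuclei may lie at different depths or differ in size. This could mislead in a single fixed plane, but it is unlikely to give a consistent twofold difference across twenty discs when you measure in-focus nuclei. A DNA counterstain would show any general dimming, while your secondary-only controls cover background and GFP bleed-through.

You could reasonably conclude that loss of ept, in cells protected from apoptosis, lowers nuclear Rbf1 staining to about half that of neighbouring cells, most likely reflecting less nuclear Rbf1 protein. If the drop follows clone boundaries, it supports a cell-autonomous effect. Describe the genotype as ept H99, and leave open whether the change comes from synthesis, turnover, localisation or altered cell-cycle state, and whether it contributes to overgrowth.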